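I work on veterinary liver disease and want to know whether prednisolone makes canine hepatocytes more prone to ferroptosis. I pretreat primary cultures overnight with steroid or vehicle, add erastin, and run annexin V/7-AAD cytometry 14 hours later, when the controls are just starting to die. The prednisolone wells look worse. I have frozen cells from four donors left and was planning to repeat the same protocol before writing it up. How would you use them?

Extend sampling from the first deaths until most control cells have died, and determine the direction of the effect separately at every harvest. Try 10, 14, 18, 24, and 32 hours, with identical pretreatment throughout.

Repeating only 14 hours could give you a precise answer that is backwards by the next day. Dexamethasone can worsen erastin killing early yet lessen it later, apparently because ferritin induction and lower labile iron come to outweigh glutathione depletion. That evidence comes from one human kidney line, so your time course must establish whether it extends to prednisolone in dog hepatocytes.

1. For each donor and harvest, divide the double-negative fraction with prednisolone and erastin by that with vehicle and erastin. Values below 1 mean sensitization, and values above 1 mean protection.

2. Test the treatment-by-time interaction, accounting for donor. Claim reversal only with supported effects in both directions. Avoid relying on curve area or time to half-maximal death, which can conceal a crossing.

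3. Verify any late protection by LDH release and C11-BODIPY oxidation, and confirm rescue by ferrostatin-1 and deferoxamine. If cumulative death drops within an arm, look for lost cells or regrowth.

4. Measure glutathione, ferritin heavy chain, and labile iron early and late, including steroid-only wells. Use 1 µM FerroOrange for 30 minutes in serum-free medium, reading immediately without washing. Higher ferritin alone does not prove protection, since it can coexist with sensitization.

5. Compare erastin with FINO2 and RSL3, each over its own killing period. Finding nothing with RSL3 would not exclude an effect.

6. Vary the steroid dose and knock down the glucocorticoid receptor. Because the iron explanation is correlative, also test whether ferritin knockdown or iron repletion removes protection.

If you later study dogs, assess cell death, liver function, and inflammation separately, since sparing cells need not improve function.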